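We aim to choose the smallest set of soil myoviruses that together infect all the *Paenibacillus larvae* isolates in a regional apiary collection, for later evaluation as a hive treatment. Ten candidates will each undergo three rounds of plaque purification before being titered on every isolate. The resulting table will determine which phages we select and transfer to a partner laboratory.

The customary analysis treats each triple-purified stock as one phage and picks the rows that cover the panel, but the number of rounds does not prove purity. A soil myovirus stock grown on a field isolate identified as *P. larvae* can still contain two unrelated phages, even when other stocks on that host show one. It has not been shown that mixing broadens host range. The difficulty is that a mixed row cannot tell us what either member infects, so our partner could propagate a phage that lacks the activity we selected it for.

1. We will record the batch behind every titer and assign each result to that batch.
2. We will obtain reads from those same batches, sequencing any that lack them. Reads from an earlier passage will not substitute.
3. We will run a de novo assembly on all reads, without first filtering against a reference. Our target is coverage exceeding 100-fold for each genome, which is enough to separate unrelated phages.
4. We will review every well-covered contig and the reads spanning any suspicious region. Batches showing one phage genome and no mixed bases will become eligible for selection.
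5. Since assembly can overlook a low-level passenger, sparse plaques on a new isolate will count toward coverage only after PCR confirms their identity.
6. For other batches, we will try to recover each member from a plaque in which PCR or sequencing detects only its genome, growing it on a host that has neither phage.
7. We will verify each recovered stock by assembly and titer it on the entire panel. It will inherit no results from its parent batch.
8. We will compare combinations of eligible stocks, from smallest to largest, until we find one covering the most isolates attainable.

We will transfer that combination and report unseparated batches in a table of mixtures.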